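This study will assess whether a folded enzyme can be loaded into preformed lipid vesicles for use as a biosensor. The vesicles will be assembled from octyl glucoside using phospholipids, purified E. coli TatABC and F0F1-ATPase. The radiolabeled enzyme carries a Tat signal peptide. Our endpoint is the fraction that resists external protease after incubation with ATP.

Loading will be evaluated after adding the glycolipid MPIase, because the listed components alone transport essentially nothing and would make any cargo look unsuitable. Liposomes bearing 25% each of purified MPIase and dioleoylglycerol will be fused into a fourfold phospholipid excess of vesicles, leaving roughly 5% each. We will freeze, thaw and sonicate three times, then extrude at 0.4 µm. Yield is protected enzyme over input, corrected for gel loading and including uncleaved precursor. Evidence covers only two substrates, so a parallel fusion omitting MPIase will test the requirement for ours.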